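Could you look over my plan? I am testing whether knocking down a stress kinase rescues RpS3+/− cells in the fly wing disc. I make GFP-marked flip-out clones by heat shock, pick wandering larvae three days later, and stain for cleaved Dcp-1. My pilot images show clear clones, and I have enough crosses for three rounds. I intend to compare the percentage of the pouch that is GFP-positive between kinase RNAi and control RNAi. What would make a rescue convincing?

Sex the larvae before dissection, and compare each RNAi only within one sex. Minute cells cover substantially less of the pouch in males, sometimes with almost no overlap with females. Pooled mean coverage is pM + (1 − p)F, where p is the male fraction and M and F are the male and female means. A few extra females in your kinase sample could therefore look like rescue.

Put same-sex controls in all three heat shocks, since coverage also shifts between batches. For each disc, divide GFP area by pouch area.

Then score death separately. Image the full depth, because dying cells tend to lie basally. Count the fraction of Dcp-1-positive losers within about 8 µm of wild-type cells, and separately in clone centres. Border death shows no detectable sex difference.

Reduced border death would support protection from competition, even if coverage stays flat. A coverage change with unchanged border death points towards growth. The sex effect is known from just one laboratory, so measure its size in your own controls.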